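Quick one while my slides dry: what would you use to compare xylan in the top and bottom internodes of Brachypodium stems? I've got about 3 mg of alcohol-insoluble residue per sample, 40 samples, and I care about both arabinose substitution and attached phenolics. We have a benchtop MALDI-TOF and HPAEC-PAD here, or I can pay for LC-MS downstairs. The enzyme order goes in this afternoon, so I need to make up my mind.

Order a purified GH10 endo-xylanase, free of esterase and arabinofuranosidase activity, plus an acetylxylan esterase (CE6, for example), and fingerprint all 40 samples by MALDI. GH10 cuts close to substitutions, giving short fragments with their phenolic esters intact. GH11 is a useful extra if you want longer fragments to compare substitution patterns.

Arabinose and xylose have the same mass, and HPAEC eluent strips esters, so I'd split each sample:

1. Digest 1 mg with about 1 to 2 U of xylanase in 200 µL of 25 mM ammonium acetate, pH 5.5, overnight at 37 °C. Heat inactivate, spin, and spot with DHB containing 1 mM NaCl. In positive mode, look for a pentose ladder spaced by 132 Da, with ferulate adding 176 and p-coumarate 146. Treat the intensities as relative.

2. Hydrolyse 0.5 mg in 2 M TFA at 121 °C for an hour, dry, and run HPAEC-PAD for the arabinose to xylose ratio. Some arabinose will come from pectin and arabinogalactan, especially in young tissue.

3. Saponify 1 mg in 2 M NaOH overnight at room temperature, in the dark under nitrogen. Add o-coumaric acid as an internal standard, acidify, and extract with ethyl acetate. Quantify the phenolics downstairs, where UV detection is enough for the monomers.

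Much of the p-coumarate in stems is attached to lignin, so saponification overestimates the xylan share. If that distinction matters, replace step 3 with 50 mM TFA at 100 °C for about four hours and measure feruloyl and coumaroyl arabinose by LC-MS. Otherwise, I'd save LC-MS for ferulate dimers or separating isomers in a few representative digests.

The bottom internodes will be more lignified and digest less completely, which can masquerade as a structural difference. Hydrolyse an aliquot of each digest and compare its xylose with the total from step 2 to see how much xylan each fingerprint represents.

Before committing the set, try spare top and bottom material alongside a no-enzyme blank, and look for 42 Da acetyl ladders. A pentose plus an acetyl is 2 Da lighter than a feruloyl group, so M+2 isotopes of acetylated fragments can mask weak ferulate peaks. If either internode shows ladders, add the esterase to all the digests, after checking on a feruloylated standard that it spares ferulate.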